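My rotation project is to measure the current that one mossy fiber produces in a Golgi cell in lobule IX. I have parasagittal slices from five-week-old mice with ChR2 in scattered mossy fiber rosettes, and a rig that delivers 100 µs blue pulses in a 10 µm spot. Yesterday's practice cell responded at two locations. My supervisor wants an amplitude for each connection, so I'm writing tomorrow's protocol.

First I must find each rosette's response plateau, because that is the only place I'll measure amplitude. I'll climb from subthreshold energy with 80–100 trials per level, examining at least 10 ms after every pulse. Success size, failure rate, latency and jitter each get a plot. My working energy is the lowest where size and failures hold steady, with latency around 1–2 ms and jitter around 0.1–0.2 ms. Occasional failures are acceptable.

Stopping at 50% failures would be quicker, but successes there can be tardy, erratic and as small as minis, only about two-fifths of the real connection. Sluggish depolarization probably lets in too little calcium.

I can't reuse one rosette's setting for the next. To compare sites, I'll fit sigmoids to mean response against energy and normalize to half-recruitment.

The small spot is what restricts me to one fiber. I'll nudge it sideways by 2 µm steps at working energy, expecting no response beyond roughly 10 µm, and finish by confirming block with TTX.

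Since other groups' findings vary, I'll check my threshold and plateau currents against minis and electrically evoked EPSCs.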